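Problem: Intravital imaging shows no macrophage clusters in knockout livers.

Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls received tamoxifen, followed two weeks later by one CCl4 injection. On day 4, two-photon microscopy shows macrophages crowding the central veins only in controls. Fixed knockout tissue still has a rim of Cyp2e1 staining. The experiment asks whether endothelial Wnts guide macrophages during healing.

Likely cause: There may be no dead tissue to attract macrophages. Removing endothelial Wls before a single CCl4 dose can prevent detectable injury. Although Cyp2e1 activates CCl4, a stained rim does not establish susceptibility, and the outermost positive cells survive even in normal livers.

Check: Compare day 2 ALT/AST and necrosis with dosed controls and vehicle-treated knockouts. Knockouts that match their own baseline cannot reveal a recruitment defect. Evidence for protection is sparse, so add an earlier bleed to look for brief injury. Repeat these measurements for any other zonation mutant, since its damage may be merely reduced or unchanged.

Remedy: Reverse the schedule so that zonation is normal at exposure. Inject CCl4 on day 0, then give tamoxifen on three consecutive days to both genotypes. Keep groups of each without CCl4, because deletion itself alters zonation. Require similar day 2 enzyme rises, and examine histology and perivenous F4/80 staining on days 3–5. Interpret later imaging differences as altered healing only if the starting damage was comparable.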